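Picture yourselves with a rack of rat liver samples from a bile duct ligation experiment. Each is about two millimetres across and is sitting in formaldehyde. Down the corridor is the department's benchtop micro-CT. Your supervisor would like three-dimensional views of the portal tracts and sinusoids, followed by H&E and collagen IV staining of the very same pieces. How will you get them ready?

Try unstained paraffin on a spare piece first, and keep the others available for freeze-drying. Give the wax a fair chance. Punch a narrow core, scan for many hours, correct the drift and apply phase retrieval. Then section that core, stain it and put the images side by side. Can you follow a sinusoid through the scan? You have to look for yourselves, because some laboratories get cellular detail this way and others struggle, particularly with liver.

If you can, stay with wax. If you can't, think about what fills the spaces. Protein differs from wax by roughly 0.45 grams per cubic centimetre, and from air by 1.35. Let air in and you triple the step. That is your big gain. Eosin alone may not rescue the image, and heavy staining restricts later analyses, so leave it out.

Take your fixed tissue and acidify it with acetic acid. Wash it in phosphate-buffered saline, then in ultrapure water to get rid of the salts. Dehydrate in ethanol, snap-freeze, and lyophilise until the mass stops falling. Do check that your dryer tolerates ethanol, and work out acid strength, timings and scan settings on spares.

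Now mount it rigidly in a dry, closed, thin-walled tube, with no glue or wax in the pores, and scan. You want several voxels across a sinusoid. Your voxel size is the effective detector pixel times R1 over the sum of R1 and R2, where R1 runs from source to sample and R2 from sample to detector.

Afterwards, rehydrate, embed in paraffin, section and stain. Match slides to the scan by their vessels, allowing for distortion.

What does it cost you? The architecture largely holds, but you may keep only two-thirds of the length, about 30% of the volume. Measure before and after, and look for cracks and ice damage. The evidence is slim, so check your H&E and collagen IV against a neighbouring piece processed normally.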